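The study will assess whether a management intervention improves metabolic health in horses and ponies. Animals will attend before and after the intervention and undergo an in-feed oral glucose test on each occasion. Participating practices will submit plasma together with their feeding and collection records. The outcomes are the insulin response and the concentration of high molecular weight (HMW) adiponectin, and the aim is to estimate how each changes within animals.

HMW adiponectin will be measured in blood drawn immediately before the glucose meal, following at least three hours off hay and concentrates at every visit. The two-hour insulin tube is unsuitable because the test itself can add roughly 20–50%, enough to mask a low concentration or resemble a benefit. Collection times will be checked against feeding records before changes are calculated. Post-meal submissions will be replaced with stored pre-meal plasma or a fresh resting sample, and no correction factor will be used. Where replacement is impossible, we will report intervention and sampling effects as inseparable.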